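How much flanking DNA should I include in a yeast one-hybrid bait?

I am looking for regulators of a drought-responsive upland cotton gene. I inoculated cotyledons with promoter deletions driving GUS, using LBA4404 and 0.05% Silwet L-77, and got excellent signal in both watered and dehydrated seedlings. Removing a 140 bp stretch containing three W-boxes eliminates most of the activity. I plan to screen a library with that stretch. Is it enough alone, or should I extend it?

Confirm that the stretch controls the drought response before designing any bait. LBA4404 and Silwet both stimulate wound-responsive transcription, and W-boxes bind WRKY factors, many of which respond to infection. Your deletion may have removed a response to inoculation. The bright watered controls fit that possibility.

LBA4404 is the sensible starting strain when cotton signal is scarce, offering around four times the output of EHA105 and ten times that of GV3101. You have signal to spare, so trade some for less stress.

1. Put the entire series into EHA105 and drop the Silwet. These are the essential changes. Include a promoterless control, and make sure GUS contains an intron to exclude bacterial expression.

2. Prepare half-strength MS at pH 5.8 with 3% sucrose and 165 µM acetosyringone, and suspend the cells at OD600 0.8–1.0. After brief degassing, add 0.01% Tween 20, which helps expression with little added wound response. Inoculate uniformly.

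3. Sample your full-length and weakest constructs on days three, four and five. Select a harvest with healthy tissue and the clearest weak signal. The strain ratios have little replication behind them, so this also checks what you can afford to lose.

4. Run watered and dehydrated groups with at least three separate seedlings per construct in each. Measure 4-MU per minute per milligram of protein and subtract the matching promoterless activity.

5. Measure GhWRKY40 relative to GhUBQ7 by qRT-PCR in watered seedlings, with and without inoculation. Induction is 2^(−ΔΔCt), using uninoculated seedlings as the calibrator. Include your original conditions to see whether stress fell, since EHA105 does not abolish it.

6. Compare dehydration responses with and without the stretch.

If deletion still reduces drought induction, the stretch is a reasonable bait, with enough flank to keep edge motifs intact. If induction survives, use whichever interval the gentler series identifies.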